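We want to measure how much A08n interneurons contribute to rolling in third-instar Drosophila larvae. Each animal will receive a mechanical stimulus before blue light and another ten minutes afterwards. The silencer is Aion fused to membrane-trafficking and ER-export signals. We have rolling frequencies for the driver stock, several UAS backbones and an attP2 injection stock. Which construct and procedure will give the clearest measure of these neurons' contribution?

Start from what produces the measured drop. Let E be the amount of opsin made and f the fraction reaching the membrane, so surface channel is N = fE. If N* is enough for silencing, the expression required is E* = N*/f. Trafficking signals raise f and therefore lower E*.

Now let R be the normal rolling probability, b the fraction of it retained in darkness, and s the fraction suppressed by light. In this simple model:

Before = Rb

After = Rb(1 − s)

Drop = Rbs

Choosing the strongest vector assumes that b stays at 1. But s levels off once silencing is sufficient, while excess expression can lower b. Halving b then halves the drop. The ratio After/Before equals 1 − s and hides b altogether, so successful inhibition cannot validate a line. The procedure follows.

1. Aim near E*. Use 5×UAS pUAST-attB at attP2, since 20×UAS can impair baseline nociception with this opsin. Omit Syn21 as a precaution, and do not rely on Kv2.1 targeting to raise s in larvae. With two lines, compare strengths at the same site.

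2. Measure b by comparing unilluminated, dark-reared, retinal-fed larvae with parental and no-retinal controls.

3. If b is below 1, exclude light leaks and lower E. Raise E only if b is near 1 and s is inadequate.

4. Measure s after 460 nm at 0.08 mW/cm² for 30 seconds. Slow closure lets dim light accumulate open channels.

5. Check duration separately. The open fraction falls roughly as exp(−t/τ), with τ near 15 minutes, leaving about half at ten minutes. Behaviour need not track this proportionally.

6. Confirm in other larvae that an immediate reset with 595 nm at 7 mW/cm² largely restores rolling.

Accept normal baseline, sustained partial suppression and recovery. Why b falls is unknown, and the evidence covers one circuit, so measure it for every driver.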